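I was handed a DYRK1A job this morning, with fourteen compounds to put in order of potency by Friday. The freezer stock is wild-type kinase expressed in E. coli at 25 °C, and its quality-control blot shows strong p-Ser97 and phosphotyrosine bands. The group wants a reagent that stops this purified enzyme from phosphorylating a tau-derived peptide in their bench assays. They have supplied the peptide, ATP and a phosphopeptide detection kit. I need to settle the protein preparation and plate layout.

Does the existing p-Ser97 matter to me? It would if I had to measure phosphate being added to Ser97 itself. That happens once as DYRK1A folds, and stripping the mature protein does not let it happen again. For that job I would make Y319E or Y319D in bacteria at about 6 °C.

But my product is phosphorylated peptide, and the enzyme they want to stop is the mature one. It turns over peptide repeatedly, and each well starts with unphosphorylated substrate. The freezer stock is therefore the right material, and I will use it as it is.

First I will find an enzyme amount and reaction time that keep product formation linear. Then I will titrate the compounds at constant DMSO, using the ATP concentration of the group's own assays. Vehicle wells and no-ATP blanks go on every plate. I will subtract the blank, divide by the blank-corrected vehicle signal, and fit four-parameter logistic curves. My report will label the values as IC50s for peptide phosphorylation by mature DYRK1A.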